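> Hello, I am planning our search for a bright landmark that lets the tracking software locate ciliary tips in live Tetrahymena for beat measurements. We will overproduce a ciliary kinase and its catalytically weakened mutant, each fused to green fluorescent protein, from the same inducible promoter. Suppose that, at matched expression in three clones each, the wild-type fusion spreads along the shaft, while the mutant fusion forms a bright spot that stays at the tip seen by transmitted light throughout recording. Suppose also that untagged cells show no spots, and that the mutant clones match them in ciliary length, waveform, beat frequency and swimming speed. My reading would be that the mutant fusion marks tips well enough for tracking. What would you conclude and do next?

Your reading would fail if something other than a usable tip label could produce the same bright spot, so I would start with the candidates.

Autofluorescent particles or food vacuoles could look like spots, but untagged cells show none, and a vacuole would not follow a beating tip. A cilium pointing towards the objective can also look brightest at one point, even when it is evenly labelled. That effect should come and go during the stroke, however, and it should appear with the wild-type fusion too. Your spot stays at a tip identified independently by transmitted light, while the wild type spreads along the shaft. An unusual clone or a higher dose of protein is also a poor explanation, given three clones of each at matched expression.

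The spot could still be an aggregate, or protein stranded at the end of intraflagellar transport, with no bearing on where the native kinase works. Your design cannot separate those possibilities from normal binding at the tip. That would matter for a claim about the kinase, but the software only needs brightness in the right place, and stranded protein supplies that equally well.

The most serious possibility is that the label changes what you want to measure. An overproduced, weakened kinase could compete with the native enzyme, and some ciliary kinases are known to regulate length. Material piled up at the tip might also alter the stroke. Either would give you accurate tracks of abnormal cilia. Yet the mutant clones match untagged cells in length, waveform, beat frequency and swimming speed, which covers the properties you intend to study. A cost confined to some unrelated function would not spoil those measurements.

If the results come out as you suppose, I would be confident that the mutant fusion marks tips well enough for tracking, and I see no need for another control. Adopt it as your landmark, keep the induction and imaging conditions under which you made these comparisons, and begin the beat measurements.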